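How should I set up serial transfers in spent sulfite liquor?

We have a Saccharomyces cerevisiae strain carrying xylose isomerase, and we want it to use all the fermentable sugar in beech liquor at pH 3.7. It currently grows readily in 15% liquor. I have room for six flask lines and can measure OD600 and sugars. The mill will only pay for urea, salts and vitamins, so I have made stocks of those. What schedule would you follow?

Put most of your lines on 10 g/L yeast extract. Yeast takes hexoses first, acetate next and xylose last. Mineral cultures can stall before that last phase, so transfers may select tolerant cells that leave xylose behind. Some lines grown dense on extract later consume it with urea and salts too.

1. Try four extract lines and two mineral lines, although that ratio is untested.
2. Begin at 15% liquor, buffered with 50 mM potassium hydrogen phthalate. Add 20 g/L xylose below 30% liquor, then 10 g/L up to 50%.
3. Restart at OD600 0.1 or less, because heavy inocula withstand inhibitors without adapting.
4. Transfer as growth flattens, checking that xylose is gone. If a mineral line keeps stopping low with xylose left, branch it into extract.
5. Step toward 90% liquor whenever lag and final density stop improving.
6. Screen isolates from all lines in concentrated liquor with the mill's supplements, since some will grow poorly without extract. Rank residual xylose and biomass above lag.

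The evidence covers one strain and liquor. If your mineral lines already finish the xylose, extract may be unnecessary.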